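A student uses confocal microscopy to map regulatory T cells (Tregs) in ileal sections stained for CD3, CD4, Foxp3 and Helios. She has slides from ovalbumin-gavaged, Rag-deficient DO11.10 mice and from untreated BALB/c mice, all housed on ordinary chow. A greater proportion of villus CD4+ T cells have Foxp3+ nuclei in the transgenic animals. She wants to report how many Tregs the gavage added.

**1. Does the excess over BALB/c measure the effect of gavage?**

No. Rag-deficient DO11.10 mice that have never met ovalbumin can already outstrip wild type in intestinal Foxp3+ percentage, while having essentially no thymic and scarcely any splenic Tregs. Cross-reactive food or microbial antigens are the likely cause.

**2. Which additional slides does she need?**

Above all, she needs ileum from vehicle-gavaged transgenic littermates eating the same food. She should count Tregs per square millimeter as well as per CD4+ T cell, then subtract the control means from the treated means. Each further tissue or diet needs its own control, including purified casein diet, which only partly removes the background. Not every laboratory finds these cells, so the slides also test whether her colony has them.

**3. Would Helios-positive nuclei identify cells that came from the thymus?**

They would not. The gut background can match thymic Tregs in Helios, Neuropilin-1 and even Treg-specific DNA demethylation. She should stain the thymus itself for Foxp3.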